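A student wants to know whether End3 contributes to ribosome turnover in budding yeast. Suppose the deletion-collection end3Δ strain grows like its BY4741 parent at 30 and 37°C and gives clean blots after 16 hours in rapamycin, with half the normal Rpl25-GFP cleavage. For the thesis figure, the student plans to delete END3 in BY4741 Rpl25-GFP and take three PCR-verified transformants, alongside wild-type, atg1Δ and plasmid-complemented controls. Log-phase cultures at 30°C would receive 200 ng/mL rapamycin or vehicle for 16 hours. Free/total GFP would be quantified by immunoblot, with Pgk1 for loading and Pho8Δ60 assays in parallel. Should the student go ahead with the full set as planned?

The detail that bothers me is the normal growth at 37°C. End3 is needed for endocytosis and cortical actin organisation, and losing it ordinarily makes yeast temperature-sensitive. A collection strain that grows like its parent may have acquired a suppressor, or may not be the deletion on the label. Either way, its clean blots and halved cleavage may say little about the fresh deletions, which could be considerably sicker.

Imagine those new strains do show half the cleavage. That could reflect a role in ribosome turnover, but it could also mean that many cells died or stopped responding during 16 hours in rapamycin. Three transformants would agree, because all would share the sickness, and the plasmid would rescue it. Pgk1 would not establish viability, and atg1Δ only shows that cleavage requires autophagy. Pho8Δ60 helps distinguish a selective defect from a general one, but if it fell too, you could not separate impaired autophagy from dying cells.

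If cleavage instead looked normal, the collection result might have come from an unrelated mutation. However, proteolysis in lysing cells or during extraction could also release GFP and conceal a defect. The independent transformants and complementation handle stray mutations well, so further work on the collection strain would add little. What remains untested is whether a true null tolerates this treatment, since the only evidence comes from a strain that doesn't behave like one. It may do perfectly well at 30°C, but the whole figure rests on that.

The student should therefore make the deletions, recovering them at 25°C, and hold the full set for one small pilot. Take the fresh transformants and wild type through the planned treatment at 30°C, sampling at about 0, 4, 8 and 16 hours for dead-cell staining and a GFP blot. If viability is comparable and the blots are clean at 16 hours, proceed as written. If the mutants deteriorate, run the full set at the latest time when they remain healthy and wild-type cleavage is measurable, moving every strain to 25°C if no such window exists.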